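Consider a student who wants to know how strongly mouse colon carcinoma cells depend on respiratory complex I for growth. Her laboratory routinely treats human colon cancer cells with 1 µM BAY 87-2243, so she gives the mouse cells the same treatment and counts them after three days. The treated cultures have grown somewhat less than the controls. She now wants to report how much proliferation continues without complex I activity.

Slower growth does not establish full blockade, because doses transfer poorly between models. Mouse cells may need roughly twentyfold more BAY 87-2243 than human cells, while EVP 4593 shifts little. Evidence covers few lines, so she must titrate her own.

At each dose, she should measure maximal oxygen consumption after uncoupling with FCCP, subtract the rotenone/antimycin background, and divide by the similarly corrected vehicle rate. The lowest dose giving nearly zero is her working dose. However high it looks, she should judge its specificity in isogenic complex I knockouts supplied with pyruvate and uridine. Their growth should be unaffected.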